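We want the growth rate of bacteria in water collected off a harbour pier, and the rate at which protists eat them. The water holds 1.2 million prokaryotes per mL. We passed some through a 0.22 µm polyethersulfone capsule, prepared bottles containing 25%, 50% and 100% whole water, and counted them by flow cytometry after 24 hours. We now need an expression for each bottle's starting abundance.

Whole water, at abundance N and fraction D, contributes ND cells per mL. The filtrate contributes N(1 − D)f, because a fraction f slips through the membrane, typically 9-15% for polyethersulfone. Adding these gives N₀ = N[D + (1 − D)f].

With f = 0.12, the 25% bottle starts near 410,000 cells per mL. Assuming 300,000 would inflate growth, ln(Nₜ/N₀)/t, by about 0.3 per day. Use this estimate until you have measured time-zero counts. The extra cells are unusually small and taxonomically different, so dilution also changes the community.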